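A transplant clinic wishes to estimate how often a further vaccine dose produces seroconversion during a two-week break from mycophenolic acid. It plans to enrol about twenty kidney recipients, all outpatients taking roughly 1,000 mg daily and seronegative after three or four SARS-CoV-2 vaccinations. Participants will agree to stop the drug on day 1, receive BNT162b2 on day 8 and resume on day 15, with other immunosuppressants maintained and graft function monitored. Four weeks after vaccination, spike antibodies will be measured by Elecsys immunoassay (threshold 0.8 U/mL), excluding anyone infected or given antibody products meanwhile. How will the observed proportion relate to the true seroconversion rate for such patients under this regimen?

The Elecsys spike assay was established largely on sera from infected people and pre-pandemic controls. It relies on antibodies bridging two labelled copies of the receptor-binding domain, and on those antibodies being the patient's own. Your samples should meet both conditions. BNT162b2 encodes that domain, transplant recipients make ordinary bivalent antibodies, and the usual maintenance immunosuppressants do not disrupt the detection chemistry. You also exclude antibody products.

One concern is that these patients may produce sparse, slowly maturing antibodies, while the bridging format favours higher affinity. To bias the proportion substantially, several of your twenty would need real responses that remained below 0.8 U/mL at four weeks. That threshold is very low, and four weeks is a reasonable sampling time after a repeat dose. An occasional late responder might be missed, but a large hidden group is unlikely. Resuming mycophenolate a week after vaccination may curtail responses, but that is part of the regimen whose true rate you want.

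In the other direction, an unnoticed infection or a borderline baseline result could be counted as a vaccine response. Each would add five percentage points. Over five weeks, with known infections excluded, I would expect roughly zero or one such case unless transmission is intense. Confirming seronegativity on the same assay at entry and swabbing during follow-up would limit this, since nucleocapsid serology can miss infections in these patients.

The observed proportion should therefore be an approximately unbiased estimate of the true seroconversion rate under this regimen. Its main limitation is precision, as ten responders out of twenty would give a 95% interval of roughly 30 to 70%. It will describe detectable binding antibody, which need not mean protection, and it will not isolate how much the drug break added to the extra dose.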